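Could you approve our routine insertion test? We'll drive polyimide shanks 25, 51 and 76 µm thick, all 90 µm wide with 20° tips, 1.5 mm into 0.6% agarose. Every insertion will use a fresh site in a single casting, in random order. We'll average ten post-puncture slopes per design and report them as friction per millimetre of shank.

Variation between gel batches is no concern, since everything goes into one casting.

What troubles me is naming a total force after one of its ingredients while varying something that affects another. The edge that first meets a solid helps decide whether it cleaves or gets crushed, and continued crushing can imitate accumulating drag.

For a pointed flat shank, that edge is the thickness. Your 76 µm design may break the gel differently on some trials, inflating its mean, and you would report far too much friction.

Crack mode can dominate this slope. At 20°, shanks up to 51 µm tend to cut straight cracks with hardly any rise. At 76 µm, conical cracks also appear, compressing the gel and raising slopes by a factor of tens or more. The picture isn't consistent across labs, and friction really can be large, so add two checks before running. Film each insertion with DiI at 2 mg/mL in ethanol, allowing seconds for staining, and record the withdrawal stroke. Average straight and conical trials separately, flag any that switch, and attribute a rise to friction only where images and withdrawal force both support it.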